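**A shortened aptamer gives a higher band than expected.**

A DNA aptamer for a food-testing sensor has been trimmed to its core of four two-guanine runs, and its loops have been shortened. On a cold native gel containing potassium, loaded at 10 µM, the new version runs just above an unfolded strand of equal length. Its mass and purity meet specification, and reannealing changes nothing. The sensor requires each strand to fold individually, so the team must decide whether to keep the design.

**Possible causes.** The strands may be associating, or the new loops may have produced a slowly migrating monomer. An anticlockwise chair can trail unfolded DNA just as multimers do, so rejecting the design on this band could waste a usable aptamer.

**What to do.** Give most weight to steps 3 to 5.

1. Keep annealed material cold for roughly two weeks. Repeat the gel with the same oligonucleotide in lithium, which runs a little ahead of the unfolded position in potassium.

2. Follow absorbance at 295 nm while heating and cooling a 10 µM sample at 0.2°C per minute. Hysteresis suggests several strands. Coincident traces favour one without being conclusive.

3. Examine the imino NMR region. Expect eight peaks from a two-tetrad monomer, including several above 12.0 ppm. Multimers seldom show more than two above 11.7 ppm. Do not rely on the total, which is also eight for a symmetric dimer.

4. Exchange into D2O and record immediately and the next morning. Two-tetrad monomers lose every imino signal straight away. Lasting signals suggest tetrads buried in a multimer.

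5. Cut potassium tenfold in one aliquot and DNA tenfold in another. Monomer peaks become relatively stronger. The dimer-to-monomer ratio is the association constant multiplied by free monomer concentration, so dimers at several hundred micromolar may hardly exist at 10 µM.

6. Record circular dichroism. A shallow 265 nm trough from a slow monomer suggests the anticlockwise chair. Review the loops as well, since any trimmed to one nucleotide favour multimers.

**Limits.** These patterns come from thymidine loops of one to four nucleotides, without flanking bases, in 150 mM potassium. The slow chair is sparsely documented, and aptamer loops may pair and alter the fold, so confirm topology by two-dimensional NMR. The NMR criteria do not cover three-tetrad monomers.

**Decision.** Keep the design if the combined evidence supports one strand at its working concentration.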